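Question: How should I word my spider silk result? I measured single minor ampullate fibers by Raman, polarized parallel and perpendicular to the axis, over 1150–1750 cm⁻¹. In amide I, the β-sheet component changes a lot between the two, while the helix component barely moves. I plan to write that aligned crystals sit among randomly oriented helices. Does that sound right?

Best answer: You can't say that yet. Aligned α- and 3₁-helices have opposite amide I anisotropies, so a fiber holding both can mimic randomness. Extend a joint fit of both spectra to the helical bands at 1266, 1241 and 1416 cm⁻¹, and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights. Claim consistency with randomness only if these are also near zero with tight errors. Clear polarization at 1266 and 1416 points to oriented, probably mixed helices, whereas 1241 alone could reflect β-sheets. Support for this cancellation is limited, so check orientation with polarized infrared near 1265 cm⁻¹.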